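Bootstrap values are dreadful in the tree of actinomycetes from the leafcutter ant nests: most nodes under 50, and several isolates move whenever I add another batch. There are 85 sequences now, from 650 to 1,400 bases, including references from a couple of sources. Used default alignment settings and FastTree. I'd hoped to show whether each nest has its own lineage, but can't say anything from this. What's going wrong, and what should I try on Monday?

My best bet is a poor alignment of unevenly overlapping sequences, on top of 16S having too little variation. Ant-associated Pseudonocardia and Streptomyces often differ by only a few bases, so near-identical isolates shuffle whenever you add data.

On Monday I'd work in this order:

1. Inspect the alignment and chromatograms. Trim poor ends, check orientation, and verify differences unique to one isolate. If the wandering isolates are the short ones, suspect missing data. If they're on long branches, suspect bad reads or chimeras.
2. Use one consistent reference set, ideally near-full-length type strains plus published ant isolates and a close outgroup. Realign with MAFFT L-INS-i or SINA and trim the ragged ends.
3. Count pairwise differences within each genus and collapse identical sequences, keeping track of their nests. If isolates from different nests differ by only a handful of bases, no tree program will resolve them convincingly.
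4. Build a backbone from sequences over about 1,200 bases in IQ-TREE, with ModelFinder and 1,000 replicates each of ultrafast bootstrap and SH-aLRT. Look for at least 95 and 80 respectively. FastTree's default supports are SH-like local values, so they aren't directly comparable with bootstraps.
5. Place the short sequences on that backbone with EPA-ng, or resequence them from both ends. As a check, build a tree from just the region all sequences share.

If support improves, the input was the main problem. If genera resolve but their tips don't, you've reached the limit of 16S, which I think is likely for a nest-level question. In that case, sequence genomes from three to five isolates per nest, within the same genus, and build a core-genome tree. Housekeeping genes such as gyrB, rpoB, recA and atpD are the cheaper alternative.

Test nest clustering by permuting nest labels on the genetic distances, counting only independent isolates, ideally from different ants. Poor 16S resolution doesn't mean the nests share a lineage.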